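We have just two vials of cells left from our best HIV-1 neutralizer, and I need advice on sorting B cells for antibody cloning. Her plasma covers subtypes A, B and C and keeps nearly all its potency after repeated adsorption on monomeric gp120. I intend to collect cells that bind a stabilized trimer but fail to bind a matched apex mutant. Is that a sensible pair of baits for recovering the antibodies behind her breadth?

Keep the cells frozen until you have tested her plasma for dependence on the N332 glycan supersite. Your baits assume an apex response, but perhaps half of N332-dependent broad plasmas also resist gp120 adsorption. Cells making those antibodies would probably bind both baits, and your gate would discard them.

1. Measure ID50 against parent pseudoviruses, single supersite glycan knockouts and double knockouts. Include the doubles because a neighboring glycan can substitute for the missing one.
2. Divide each parent titer by its mutant titer. Losses in more than three backgrounds, ideally from different subtypes, support N332 dependence despite the adsorption.
3. Test apex positions 160, 166, 169 and 171 alongside, and rank the sites by median loss and fraction of viruses affected.
4. If N332 dominates, pair the trimer with its supersite knockout. Keep your present pair if the apex dominates, and collect trimer binders more inclusively if the result is unclear.

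Resistance to adsorption has not appeared in every cohort, so see whether her two sets of results agree. The cloned antibodies will provide the final proof of the epitope.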